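Chromatography of a bacterial culture is used to identify which precursor feeds its brown pigment. One precursor, homogentisate, can peak as colour first appears and nearly vanish during further darkening, probably through oxidation. Waiting for an obvious result thus sacrifices the evidence, as can happen with anything that arises quickly and is then removed.

Exercise

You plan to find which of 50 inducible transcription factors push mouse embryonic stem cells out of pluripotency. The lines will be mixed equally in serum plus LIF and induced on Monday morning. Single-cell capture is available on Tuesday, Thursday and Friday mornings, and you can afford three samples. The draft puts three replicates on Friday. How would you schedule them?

Solution

The draft leaves four days unobserved after a trigger, ample time for turnover to remove early evidence. Cells answering a strong factor correspond to homogentisate, and Friday's crowded dish to the dark broth. Unlike the broth, the dish offers no colour cue, so use the known timing. All three Friday replicates would share a bias against the strongest factors.

Potent factors change the transcriptome within 12–24 hours, after which their cells divide less and die more than their neighbours. Losing one doubling per day leaves about half of a line's representation on Tuesday, an eighth on Thursday and a sixteenth on Friday. Book all three replicates for Tuesday, at about 24 hours. If more money appears, add Thursday for slower factors, keeping Tuesday's hits regardless.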